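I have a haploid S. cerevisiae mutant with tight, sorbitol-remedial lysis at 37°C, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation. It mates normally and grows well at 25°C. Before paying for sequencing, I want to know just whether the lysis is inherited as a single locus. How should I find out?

Those traits all reflect one stress, so they would agree whichever fault produced it. That matters when people infer a weak wall from them, because retained glycerol can give the same set by raising turgor against a fortified wall.

Your strain may well have either problem. However, you are asking only how the lysis segregates, and a single nuclear mutation segregates the same way whichever process it disturbs.

Do an ordinary backcross. Mate it to the isogenic wild type, sporulate, and dissect about twenty tetrads onto sorbitol medium at 25°C. Replica-plate to 37°C with and without sorbitol, including both parents. Consistent 2:2 segregation in complete tetrads supports one locus, and you can then pool the affected spores for sequencing.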